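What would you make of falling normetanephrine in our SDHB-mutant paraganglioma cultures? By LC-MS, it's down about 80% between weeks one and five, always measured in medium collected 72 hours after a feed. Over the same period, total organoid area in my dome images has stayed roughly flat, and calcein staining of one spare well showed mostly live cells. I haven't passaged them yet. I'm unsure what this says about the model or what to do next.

My best bet is that the chromaffin tumour cells are either being replaced by sustentacular cells and fibroblasts or making less catecholamine. Area and calcein can't distinguish these, since neither identifies cell type. Week one may also have been inflated by stores carried over from the tumour.

Before passaging, fix one well and stain for synaptophysin, tyrosine hydroxylase (TH), SOX10 and SDHB alongside the original tumour. Few synaptophysin-positive cells, with mostly SDHB-positive neighbours, indicate replacement, so try reducing serum or FGF2 and removing adherent cells. Plentiful SDHB-negative, synaptophysin-positive cells with weak TH suggest reduced differentiation, and the model may still suit metabolic work.

Check the well floor and spent medium first, and stain any organoids there too. Adult pheochromocytoma organoids can form outside the dome, where dome images miss them, though SDHB-mutant cultures may differ.

If TH is preserved, measure cellular noradrenaline per unit DNA and try fresh ascorbate, which its synthesis requires. Should tumour cells prove scarce, run experiments within the first two weeks.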